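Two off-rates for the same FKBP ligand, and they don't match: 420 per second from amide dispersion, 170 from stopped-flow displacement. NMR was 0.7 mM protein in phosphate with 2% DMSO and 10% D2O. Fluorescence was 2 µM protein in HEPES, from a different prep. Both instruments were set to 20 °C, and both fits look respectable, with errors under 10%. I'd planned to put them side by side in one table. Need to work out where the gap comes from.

My first suspect is that 420 is really kex, which equals koff plus kon times free ligand. For protein signals, koff is kex times the free protein fraction, so 60% occupancy would explain the whole gap. If the fit already handles that, I'll check these in order:

1. Displacement may be limited by rebinding. I'll raise the competitor over a tenfold range and use the plateau rate. At 420 per second the half-life is only 1.7 ms, so I also need the dead time and recovered amplitude.

2. The conditions may really change the rate. Stopped-flow with the NMR prep in the exact NMR buffer tests this cheaply. If it rises toward 420, I'll swap components singly, starting with DMSO.

3. The NMR sample may be warmer than 20 °C. I'll calibrate with deuterated methanol, allow for CPMG heating and measure the flow cell temperature, though a few degrees would explain only part of a 2.5-fold gap.

4. Dispersion may include FKBP's own motions or self-association. Apo, saturated and diluted samples will show which residues to exclude. Pocket peaks that stay weak at saturation suggest a high bound R2, which could in theory inflate kex in an equal-R2 fit. If I see that and the dispersion sample was only a few percent bound, I'll fix its population from a titration Kd, float both R2 values and compare off-rates.

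If the gap survives, I'll get a third estimate from titration lineshapes. Both numbers can still go in the table as apparent rates, with their conditions and a note that the errors reflect only fit precision.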